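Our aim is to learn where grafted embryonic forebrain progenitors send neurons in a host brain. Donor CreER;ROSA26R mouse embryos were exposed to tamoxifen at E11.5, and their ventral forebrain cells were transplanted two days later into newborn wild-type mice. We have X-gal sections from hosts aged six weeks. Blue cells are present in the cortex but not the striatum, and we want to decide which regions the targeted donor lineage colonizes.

Most analysts would score the striatum as uncolonized, yet unrecombined or nonexpressing donor neurons are invisible too. We will first measure donor recombination and vary the tamoxifen day, because properly driven ROSA26R reveals most mature forebrain neurons.

Whether it reveals all is disputed among labs. Unexplained shortfalls in two forebrain lineages are only qualitative and may not extend to grafts. We will check with otherwise identical Tau-lox-STOP-lox-mGFP-IRES-nLacZ grafts, which report neurons but not progenitors. Striatal label there would indicate missed descendants. Otherwise, we will record that colonization was not detected.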